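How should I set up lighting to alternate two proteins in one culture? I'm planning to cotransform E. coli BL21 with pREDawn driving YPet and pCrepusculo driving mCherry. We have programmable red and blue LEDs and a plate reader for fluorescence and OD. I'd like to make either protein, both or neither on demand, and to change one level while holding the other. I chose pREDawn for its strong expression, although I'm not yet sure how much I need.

Unless you really need that strength or red activation, use pREDusk instead. Two colors don't guarantee two independent controls. With pREDawn-YPet and pCrepusculo-DsRed in CmpX13, DsRed per OD is lower without red light than with it, though no link was designed. Your host and blue reporter differ, so treat that as something to check for. The cause could be pREDawn's cI repressor or the burden of its output, and neither has been established.

1. Put YPet on pREDusk, which lacks the inverter. Plan for red to turn it off and for a maximum about sevenfold lower.

2. Keep blue moderate. Very strong blue may trigger either red circuit.

3. Pulse 624 nm and 463 nm light together, with 20 seconds on and 180 seconds off. For reference, about 8 µW/cm² of time-averaged red fully activates pREDawn.

4. Cross several red intensities with several blue ones, each running from zero to your working maximum. Read both proteins per OD everywhere. A pair passes if mCherry is flat across red at each blue level and YPet is flat across blue at each red level. This detects interference without telling you its source.

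5. If you do need pREDawn, run that grid with it in triplicate, and use it if it passes.

6. If red moves mCherry, repeat once with empty pREDawn-MCS and once with empty pREDusk-MCS to test whether the expressed protein is responsible. If both remove the shift, try reducing pREDawn's output and retest. If only empty pREDawn retains it, the inverter is implicated, though not necessarily cI itself, so move to pREDusk. If both retain it, look into the light or the shared sensor.

Don't try to rescue pREDawn by swapping the blue plasmid for pAurora. Both are designed to respond to cI, and strong expression of either then needs both colors.

Since you have no firm need for high yield, start with pREDusk and pCrepusculo.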